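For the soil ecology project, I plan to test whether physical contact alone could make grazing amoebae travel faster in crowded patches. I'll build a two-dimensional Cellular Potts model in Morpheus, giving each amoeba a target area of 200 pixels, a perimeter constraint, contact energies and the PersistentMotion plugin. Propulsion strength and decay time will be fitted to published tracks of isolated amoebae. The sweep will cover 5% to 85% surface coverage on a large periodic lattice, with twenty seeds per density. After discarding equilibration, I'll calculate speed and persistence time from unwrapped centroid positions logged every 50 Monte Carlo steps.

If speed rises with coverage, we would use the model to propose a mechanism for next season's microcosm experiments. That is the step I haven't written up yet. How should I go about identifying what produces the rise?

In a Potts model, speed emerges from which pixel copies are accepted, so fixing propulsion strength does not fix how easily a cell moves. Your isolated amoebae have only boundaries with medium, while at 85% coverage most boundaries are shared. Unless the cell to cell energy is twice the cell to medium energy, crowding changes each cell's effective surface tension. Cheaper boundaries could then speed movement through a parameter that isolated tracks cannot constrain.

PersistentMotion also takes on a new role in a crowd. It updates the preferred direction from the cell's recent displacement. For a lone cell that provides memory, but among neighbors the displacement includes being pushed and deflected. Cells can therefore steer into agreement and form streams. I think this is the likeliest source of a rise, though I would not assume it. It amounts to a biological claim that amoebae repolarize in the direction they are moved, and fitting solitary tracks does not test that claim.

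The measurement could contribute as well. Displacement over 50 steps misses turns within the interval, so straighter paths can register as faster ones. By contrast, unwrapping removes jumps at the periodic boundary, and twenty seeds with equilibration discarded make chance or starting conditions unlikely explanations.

All of these explanations assume that the crowded amoebae are still whole. Does anything in the model ensure that? A Potts cell is only a set of pixels sharing a label, and area and perimeter penalties make splitting costly without forbidding it. A propelled cell pressed against a neighbor might break into pieces and slip through where it should be blocked. That could inflate speed specifically in crowds, in every seed, while the centroid tracks looked ordinary.

I would therefore start by counting connected pieces per cell at each coverage, allowing for the periodic boundary. Then repeat the whole sweep with ConnectivityConstraint added and nothing else changed. Because it rejects some moves, confirm that isolated cells still match the published tracks, and refit if they do not.

If the rise disappears along with fragmentation, treat it as an artefact and keep it out of the microcosm proposal. Steering, contact energies and the logging interval become worth testing only for a rise that survives in intact cells.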